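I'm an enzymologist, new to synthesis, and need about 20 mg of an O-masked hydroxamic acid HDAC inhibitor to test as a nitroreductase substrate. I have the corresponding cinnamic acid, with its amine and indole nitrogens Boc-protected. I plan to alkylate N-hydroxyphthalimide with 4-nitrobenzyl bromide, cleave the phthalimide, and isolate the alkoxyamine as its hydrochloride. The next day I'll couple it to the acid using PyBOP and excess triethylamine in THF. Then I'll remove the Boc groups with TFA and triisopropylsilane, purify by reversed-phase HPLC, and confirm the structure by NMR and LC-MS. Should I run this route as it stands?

The alkylation and phthalimide cleavage are routine, so I first wonder what your alkoxyamine does while it waits overnight. As a free base it readily captures aldehydes and ketones, including stray acetone, to form oximes. But you are storing the hydrochloride, a stable solid that is also sold commercially, so the delay should be harmless.

In the coupling, excess triethylamine will release the nucleophile, and some triethylammonium chloride will probably precipitate from THF without causing trouble. Conjugate addition to the cinnamate should be much slower than attack on the activated acid. The product has a somewhat acidic NH that could be acylated again, but that should be minor with the usual slight excess of alkoxyamine. Your other two nitrogens are protected.

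Deprotection deserves more thought, because the freed indole can react with what surrounds it. It can trap tert-butyl cations or, once protonated, accept hydride from a silane and become an indoline. That reduction is mainly a concern with triethylsilane or long exposure, and bulky triisopropylsilane is the usual choice for limiting both problems. Could the mask come off too? The nitro group strongly disfavours a benzyl cation, so it should survive TFA, and I would not expect these conditions to reduce either the nitro group or the nitrogen to oxygen bond. An indole Boc can leave a lingering carbamic acid, 44 mass units heavy, but this normally loses carbon dioxide during aqueous handling.

Finally, any unmasked hydroxamic acid would confuse your assay, but it should elute well before the nitrobenzyl compound on reversed phase, and your NMR and LC-MS would reveal the other side products.

I am fairly confident that the route will give you 20 mg from a few hundred milligrams of acid or less. Yes, run it as it stands.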